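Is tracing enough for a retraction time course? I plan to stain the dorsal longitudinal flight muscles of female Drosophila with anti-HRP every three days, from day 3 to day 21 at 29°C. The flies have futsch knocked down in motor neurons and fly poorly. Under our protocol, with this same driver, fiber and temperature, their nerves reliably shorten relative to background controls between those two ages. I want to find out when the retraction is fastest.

Yes, trace them. The case where tracing lets people down is when preserved length is taken as evidence of healthy synapses. Females of several flight-impaired mutant lines keep or add nerve length as they age, although the proportion of terminal swellings with synaptic markers goes down. That is why an uncharacterized line needs marker staining alongside tracing.

Your line already shortens under the exact conditions you will use, and your question is the timing of that shortening. Anti-HRP labels the neuronal membrane whose withdrawal you want to follow, so length answers it directly.

Collect knockdown and background females at every age, spreading the groups across staining batches. Image the same part of the same fiber at fixed settings, code the files, and obtain one total length per fly. For each interval, divide the change in mean length by three days, then subtract the corresponding control rate. Give confidence intervals for those rates, and report the period with the most negative difference as your estimate of when retraction is fastest.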